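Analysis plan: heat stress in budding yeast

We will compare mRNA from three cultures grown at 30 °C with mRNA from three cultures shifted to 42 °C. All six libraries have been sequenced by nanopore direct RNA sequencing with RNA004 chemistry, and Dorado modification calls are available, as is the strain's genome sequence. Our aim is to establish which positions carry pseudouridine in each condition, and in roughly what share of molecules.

RNA004 basecalling usually reads pseudouridine as U, so the C miscall familiar from RNA002 can be almost absent at a fully modified position. Filtering on it would remove real sites from both conditions. Mismatch will therefore play no part in our score, and C calls, which can arise from variants or mismapping, will not count as modified.

We will sequence an unmodified, in vitro transcribed yeast transcriptome under the same Dorado model and thresholds. After masking variants, we will score positions with at least 20 reference-matching reads classified as modified or canonical:

Adjusted occupancy = modified/(modified + canonical) − control false-positive rate for the centred 9-mer.

Positions reaching 20% will be retained and ranked. Those with marginal depth, low-complexity surroundings or another candidate modification within five bases will be labelled uncertain. High confidence will require independent support from matching cultures, and agreement among our replicates will not qualify.

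Findings from other laboratories are mixed, and accuracy at partial occupancy is unestablished. Before interpreting heat responses, the analyst should test leading sites with modified and unmodified oligonucleotides, both separately and mixed.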